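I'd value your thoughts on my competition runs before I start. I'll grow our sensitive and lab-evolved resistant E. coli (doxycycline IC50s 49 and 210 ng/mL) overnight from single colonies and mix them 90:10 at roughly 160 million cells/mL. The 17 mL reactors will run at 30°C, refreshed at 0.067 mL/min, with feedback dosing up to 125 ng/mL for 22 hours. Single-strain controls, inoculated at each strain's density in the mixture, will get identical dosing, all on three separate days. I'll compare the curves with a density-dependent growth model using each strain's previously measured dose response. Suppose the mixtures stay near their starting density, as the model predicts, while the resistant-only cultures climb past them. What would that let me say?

A two-type growth model is built for clonal populations whose dose responses stay stable during measurement. Fresh single-colony cultures followed for 22 hours should fit that description reasonably well.

Susceptibility could still evolve, since roughly 2.4 billion sensitive cells will include some resistant mutants. Even at a generous frequency of one in 100,000, however, these would start about ten thousand times rarer than the resistant strain already added, and are unlikely to catch up within the run. Increased resistance, whether inherited or induced, would also favour escape of the mixture, so it cannot readily explain containment.

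Dosing adds washout as well as drug, but the controls receive both identically. Neither explains why resistant cells alone overtake a mixture that began ten times denser.

The result would support the conclusion that sensitive cells competitively suppress resistant ones under this regimen. Once the resistant-only density exceeds the mixture's total, the mixture must contain fewer resistant cells, whatever its composition. Agreement with independently measured parameters would further show that density-dependent competition between two fixed types is sufficient to explain the curves. The claim covers these conditions and 22 hours, without establishing indefinite containment or the mechanism of competition.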